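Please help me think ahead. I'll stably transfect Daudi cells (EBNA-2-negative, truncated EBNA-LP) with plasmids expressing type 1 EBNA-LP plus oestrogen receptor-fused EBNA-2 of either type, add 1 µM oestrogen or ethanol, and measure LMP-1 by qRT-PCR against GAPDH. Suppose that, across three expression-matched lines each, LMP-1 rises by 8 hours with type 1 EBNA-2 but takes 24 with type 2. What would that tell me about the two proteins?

An oestrogen receptor fusion holds ready-made EBNA-2 inactive until hormone arrives, so your time course starts from a common switch. The released protein then activates the resident viral LMP-1 promoter through cellular DNA-binding factors such as RBP-Jκ and PU.1, with EBNA-LP acting as a coactivator.

Could type 1 EBNA-LP simply be a poor partner for type 2 EBNA-2? That would require type-specific cooperation, but EBNA-LP coactivates mainly through W-repeat regions that are well conserved between the types, while EBNA-2 itself is highly divergent. A mismatch is therefore an unlikely explanation, and keeping EBNA-LP constant is the right way to isolate the EBNA-2 difference.

With matched expression, three lines each and ethanol controls, your result would mean that type 1 EBNA-2 is the more efficient activator of LMP-1 in these cells. Type 2 is functional but takes longer to produce a detectable rise. Because LMP-1 supports B-cell survival and proliferation, that delay would fit the poorer transforming efficiency of type 2 virus, and swapping domains between the two proteins would locate the region responsible.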